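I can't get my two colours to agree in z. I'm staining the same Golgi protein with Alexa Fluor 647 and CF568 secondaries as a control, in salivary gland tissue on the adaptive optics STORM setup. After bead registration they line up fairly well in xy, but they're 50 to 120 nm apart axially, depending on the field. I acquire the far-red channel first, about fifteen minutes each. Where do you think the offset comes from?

My best bet is a depth-dependent chromatic offset that your bead registration misses, assuming the beads were on the coverslip. Drift between the two acquisitions is a close second. Both could leave xy looking good while z varies between fields.

The quickest test is to image a few minutes of 647, then CF568, then 647 again, keeping the mirror fixed and correcting drift only within each block. If the two far-red blocks disagree, you have drift. If they agree and CF568 is displaced, the cause is optical or in the fitting. Also plot your existing signed offsets against depth and field position.

- Chromatic focal shift and aberration should give an offset of consistent sign that changes with depth, because the two wavelengths focus differently through tissue. Calibrate each colour and measure the registration at your working depth, ideally with 100 nm multicolour beads in or on the tissue. Beads in agarose are a reasonable substitute.
- Axial drift can easily reach this size in fifteen minutes, and correcting each channel separately leaves the shift between them. A focus lock only follows the coverslip, so it misses tissue swelling. Equilibrate in buffer for 20 to 30 minutes, then track a fiducial on the tissue through both runs, or alternate colours if the CF568 laser spares enough 647.
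- Different mirror settings between channels can shift focus, since correcting spherical aberration often moves the focal plane. If you reoptimize for each colour, use one shape for both and calibrate with the same added astigmatism.

If the offset instead follows position on the camera, tile beads across the field and fit a spatially varying z correction.

Your control can probably be rescued by 3D cross-correlation, since both channels show the same structure. Don't align different Golgi proteins that way, as it would erase real cis to trans separation. If the offset stays unpredictable, switch to spectral demixing with Alexa Fluor 647 and CF680, which records both simultaneously with little chromatic shift.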